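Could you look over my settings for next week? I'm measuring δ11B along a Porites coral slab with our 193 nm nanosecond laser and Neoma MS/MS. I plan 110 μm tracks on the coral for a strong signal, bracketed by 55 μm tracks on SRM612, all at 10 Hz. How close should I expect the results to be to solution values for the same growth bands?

Taken at face value, those tracks would overstate your coral's δ11B. On this kind of system, a carbonate beam wider than the glass beam raises the ratio, even in shallow tracks. That is opposite to the fall seen on Neptunes and predicted by a plasma-loading model.

Ablate both materials at 55 μm with identical laser settings, or take both to 80 μm for more signal. Then expect means to agree with reference values within uncertainty. Confirm that a carbonate standard returns its accepted δ11B, and then start on the slab.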